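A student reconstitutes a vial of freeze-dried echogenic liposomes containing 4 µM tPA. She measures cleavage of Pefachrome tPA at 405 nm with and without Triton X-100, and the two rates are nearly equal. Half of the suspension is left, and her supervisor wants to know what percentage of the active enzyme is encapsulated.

**1. Do the similar rates mean that the liposomes are empty?**

No. Enclosed tPA in these particles can cleave small peptides. It may already contribute to the intact rate, so the comparison counts it as external.

**2. What should she measure instead?**

She should measure protection from PAI-1, a protein that cannot reach enclosed enzyme. She prepares equal-volume tubes with buffer (A), PAI-1 (B), 0.5% Triton (C), and both (D). Triton goes first, then a two- to fourfold molar excess of active PAI-1, for five minutes each. After dilution, initial slopes give the enclosed percentage, 100 × B/A, and the background, 100 × D/C.

**3. If B stays active, has inhibition failed?**

Activity that withstands additional PAI-1 but largely vanishes in D is the measurement itself, provided free tPA is almost fully inhibited. Because laboratories report mixed results on substrate access, she should also correct C for Triton's effect on free tPA. If it then clearly exceeds A, she should use 100 × [1 − (A − B)/C] with that corrected value.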